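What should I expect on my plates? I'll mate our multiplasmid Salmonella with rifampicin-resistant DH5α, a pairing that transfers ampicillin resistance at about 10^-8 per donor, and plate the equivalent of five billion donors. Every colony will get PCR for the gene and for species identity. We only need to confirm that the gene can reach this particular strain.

Resistant donor mutants might grow, but your species PCR will exclude them.

Transfer this infrequent into a lone recipient does raise another issue. Selection may recover rearranged plasmids, and the strain used can affect which kinds turn up, making one route seem the only one. This is unexplained and inconsistent between labs, so anyone describing routes should check several recipients and re-mate the products from a common host.

You, however, are asking only whether the gene arrives in DH5α. A fusion, a transposition product and an unchanged plasmid would all answer yes, so any preference among them can't alter your conclusion. Expect roughly 50 true transconjugants, allowing for variation between matings. Go ahead with your one recipient and confirm them as planned.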